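Time-domain NMR is used to estimate how much of each crystal form a fat contains. Given just one decay shape per form, the fit reports a form that is absent, probably because that term collects signal which another rigid shape cannot describe.

Bite measurements are used to relate an ant's strength to its mass. Correcting for jaw opening with one curve can distort that relation, since the best opening probably varies with size. Both analyses lock something uncertain, and the quantity of interest takes up the error.

Exercise.

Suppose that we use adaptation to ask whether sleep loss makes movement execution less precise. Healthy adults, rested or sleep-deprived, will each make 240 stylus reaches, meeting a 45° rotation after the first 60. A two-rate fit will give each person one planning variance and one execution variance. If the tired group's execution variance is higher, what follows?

Solution. The locked element is planning variance, treated as equal on all trials, as the best jaw opening was for all ants. Execution variance can collect the remainder, like the absent crystal form. Fast planning noise appears to scale with the fast state's magnitude, and leaving this out inflates execution noise while understating planning noise. Tired people might therefore merely plan more variably during early learning.

Before concluding anything, refit with fast planning variance s² + κ²x_f², where x_f is the fast state. Also try execution noise that depends on the previous error. Because AIC separates these weakly, subtract each noise-free trajectory and follow residual lag-one autocovariance through 21-trial windows, comparing group averages with simulations. Lingering planning noise raises it, while execution noise prompts opposite corrections and lowers it. Compare the groups under the model that reproduces this time course.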